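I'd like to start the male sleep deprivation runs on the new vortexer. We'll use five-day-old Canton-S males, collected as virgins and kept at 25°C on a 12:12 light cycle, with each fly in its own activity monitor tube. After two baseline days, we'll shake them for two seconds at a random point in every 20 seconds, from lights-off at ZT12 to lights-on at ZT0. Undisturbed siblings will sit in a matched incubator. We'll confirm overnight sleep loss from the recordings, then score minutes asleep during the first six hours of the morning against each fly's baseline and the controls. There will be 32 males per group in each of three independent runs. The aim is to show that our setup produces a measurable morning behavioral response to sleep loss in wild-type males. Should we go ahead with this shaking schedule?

A two-second shake in every 20-second window leaves gaps of less than 40 seconds, far short of the five still minutes normally scored as sleep. The random timing should also limit habituation, so I expect substantial sleep loss.

The shaken flies will also get twelve hours of mechanical stress that their siblings escape. That could contribute to morning stillness, and it would matter greatly if you were claiming to isolate the sleep homeostat. Your aim is to show that this deprivation setup gives a measurable response, and undisturbed siblings are a suitable comparison for that. Shaking another group by day would not be a clean control anyway, since it would remove the males' siesta.

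That siesta could limit the size of the effect, because males already sleep a lot toward midday. However, your window includes the active period after lights-on, when there should be room for extra sleep, and the two baseline days will show how much. Age and mating history are matched, and comparing each fly with its own baseline removes most of any steady incubator offset. The controls cover drift from one day to the next. Motor heat seems a minor risk with the vortexer running a tenth of the time under temperature control.

The overnight recordings are a little less secure, since only the shaken flies can be thrown across the beam. Passive crossings could make a resting fly look awake and overstate the sleep lost. They cannot contaminate the morning score, though, because the shaking has stopped by then.

Yes, go ahead with this schedule. I am fairly confident that 32 males per group across three runs will reveal a useful rebound, probably strongest in the first few hours. On the first night, just put a few dead flies in spare tubes on the vortexer to see whether shaking alone registers counts.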